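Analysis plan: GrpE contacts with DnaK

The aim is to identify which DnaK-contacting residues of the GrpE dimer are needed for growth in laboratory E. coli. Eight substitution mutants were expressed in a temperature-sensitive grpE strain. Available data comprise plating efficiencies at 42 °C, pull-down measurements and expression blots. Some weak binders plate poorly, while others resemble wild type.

Labeling residues essential or dispensable from these plates could be wrong in both directions. Inactivated GrpE may remain bound to DnaK, shutting out a weak binder that would suffice alone. Because GrpE dimerizes, resident subunits might also pair with a defective mutant and let it pass. Neither matched expression nor an empty vector rules out these effects.

The deciding measurement will therefore be growth without resident GrpE.

1. Move all eight constructs, including those that plate well, into a strain whose chromosomal grpE can be repressed. Include wild type, empty vector and, if available, a partly defective mutant with normal binding.
2. Shut off the chromosomal copy and confirm protein loss using a blot that resolves it from plasmid-encoded GrpE.
3. Compare plating efficiencies between hosts at 42 °C, so that heat sensitivity cannot explain a difference.
4. Interpret improvement specific to weak binders as likely competition, and test it by restoring the temperature-sensitive protein. Interpret deterioration as a previously hidden defect. Attribute failure in both hosts to the mutant.

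Findings elsewhere are inconsistent, and the evidence for masking comes from the sliding clamp. We will use the host comparison to learn whether either bias applies to GrpE.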